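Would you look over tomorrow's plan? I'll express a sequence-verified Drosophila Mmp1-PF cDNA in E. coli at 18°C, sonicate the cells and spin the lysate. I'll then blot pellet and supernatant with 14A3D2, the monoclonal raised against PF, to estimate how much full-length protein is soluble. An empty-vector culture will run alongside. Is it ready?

You are judging an amount through a single recognition site, which misleads when the sample includes versions of the target without that site. In fly material this is a real concern. Although sold as anti-hemopexin, 14A3D2 detects PF and PC and misses PJ. Alignment against the full immunogen suggests that it binds a piece of tail just outside the domain, which PJ lacks.

That undercount requires a mixture of isoforms, however, and your bacteria have one cDNA and no spliceosome. Every full-length molecule is the protein against which the antibody was raised. Run the blot as planned, loading equal proportions of pellet and supernatant, and divide the supernatant's full-length signal by the sum of the two.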